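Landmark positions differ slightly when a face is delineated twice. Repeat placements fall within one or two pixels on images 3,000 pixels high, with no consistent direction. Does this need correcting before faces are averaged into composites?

No. One or two pixels on a 3,000 pixel image is less than 0.1% of its height, which is very good repeatability. Because the errors have no consistent direction, they also tend to cancel during averaging, shrinking with the square root of the number of faces. In a composite of 20 faces, the remaining error will be under half a pixel, far smaller than the real differences between faces.

One delineation per face is enough, so go ahead with either set, and quote the repeatability in your methods.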